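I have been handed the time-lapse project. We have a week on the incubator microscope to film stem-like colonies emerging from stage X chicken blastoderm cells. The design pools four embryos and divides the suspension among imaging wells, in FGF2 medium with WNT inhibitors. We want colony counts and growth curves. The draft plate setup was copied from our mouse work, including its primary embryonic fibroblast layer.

I need to change that layer before thinking about optics. In this medium, chicken blastoderm cells mostly differentiate on primary mouse fibroblasts, whereas STO cells support colonies from the majority of embryos. Pooling won't alter what the cells land on, so I would spend the week filming differentiation.

I'll arrest STO with mitomycin C (10 µg/mL, two hours), wash them, and have them on 0.1% gelatin the day before seeding. The gently pipetted area pellucida cells will get both IWR-1 and XAV-939, plus 4 ng/mL FGF2, with daily feeding. If the fields look poor, I'll examine the feeders first, because extra FGF2 harms passaging.

My schedule needs a break on day two or three for an Accutase transfer to new STO. I'll finish with SSEA-1 staining to help identify what I tracked. Support for this recipe is narrow, so I'll rehearse it in our imaging plates and settle the inhibitor doses there. Any later booking will need new eggs, as the cultures fade after several passages.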